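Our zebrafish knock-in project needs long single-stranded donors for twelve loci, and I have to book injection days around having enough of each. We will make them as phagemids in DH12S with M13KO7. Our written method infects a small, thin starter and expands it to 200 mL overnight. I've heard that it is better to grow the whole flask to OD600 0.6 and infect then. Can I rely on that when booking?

Expanding an infected starter counts on overnight growth to supply the DNA, yet it can leave none detectable. Even undiluted, thin cultures yield several-fold less, and piling on helper won't compensate. Infecting the whole flask near 0.6, at a multiplicity of 3–5, then selecting overnight without dilution works with your host and helper, though findings are mixed across labs and your backbone might respond differently. Try one donor both ways in duplicate 20 mL cultures, and compare ssDNA from equal supernatant volumes on a gel. Book injections from the better method's yield.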